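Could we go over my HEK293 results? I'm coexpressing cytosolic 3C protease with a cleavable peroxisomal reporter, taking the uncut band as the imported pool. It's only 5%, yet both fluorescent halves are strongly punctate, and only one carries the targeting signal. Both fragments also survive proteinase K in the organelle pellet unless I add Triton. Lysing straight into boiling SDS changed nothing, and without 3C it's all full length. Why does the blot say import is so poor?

Import is probably better than the blot says, and your reporter is most likely being cut after it arrives. The half without a targeting signal is punctate and protease protected, so uncut no longer equals imported. Boiling SDS argues against cleavage during lysis, and the no-3C control argues against an endogenous protease.

My best bet is that some 3C enters peroxisomes, perhaps riding on the reporter, since they import folded complexes. Very little would be enough. The other possibility is that cleavage happens in the cytosol but the halves stay associated and enter together, especially if your fluorescent proteins dimerise.

To distinguish these, express the halves as separate proteins without 3C. If the untargeted half forms dots, they are piggybacking, and you need monomeric fluorescent proteins. If it stays diffuse, suspect 3C entry. Also probe your proteinase K samples for 3C. A protected pool would support entry, though a blank blot won't exclude it.

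If the halves don't piggyback, image the untargeted one, which stays inside even when cut there. The fraction imported before cleavage is roughly Bv/(Bv + 1 − v), where B is its background-subtracted peroxisome to cytosol brightness ratio and v is the peroxisomal share of your cells' volume. Peroxisomes are tiny, so bright dots can still be a small fraction.

To try keeping 3C out, check its C terminus for an accidental targeting signal, anchor it on the cytosolic face of the ER, and try five- to tenfold less plasmid. Include a reporter without a targeting signal, which should still be cut completely.

You can also measure import without 3C, as the proteinase K resistant share of reporter in postnuclear supernatant. Normalise to catalase protection to correct for broken peroxisomes.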